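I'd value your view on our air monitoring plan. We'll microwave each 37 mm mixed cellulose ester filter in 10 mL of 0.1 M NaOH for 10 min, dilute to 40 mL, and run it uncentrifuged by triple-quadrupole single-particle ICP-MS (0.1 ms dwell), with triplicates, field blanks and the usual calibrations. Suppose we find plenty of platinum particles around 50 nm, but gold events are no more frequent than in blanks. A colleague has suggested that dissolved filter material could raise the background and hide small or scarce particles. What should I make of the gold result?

Let's ask what makes a gold event. A particle vaporises and delivers a brief burst of ions at mass 197, which we count if it clears the baseline. With no gold particles in the air, we would see just the occasional events found in blanks. To get the same result with gold present, something must bury the bursts or remove the particles.

Could dissolved filter do that? It supplies mostly carbon, nitrogen and oxygen, which give essentially no background at mass 197. The recognised interferences involve tantalum or hafnium, which should be scarce here. Dissolved gold could raise the baseline, but the filter is an unlikely source, and we would see it directly in the field blank traces. The 0.1 ms dwell also keeps the background per reading low. Scarcity alone does not make a particle's pulse smaller, so rare particles are limited by the volume analysed and the blank count.

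The final 25 mM sodium could suppress sensitivity somewhat, but the platinum gives us a useful check in the same extract. The two metals have similar masses, densities and ionisation energies, and gold has one isotope, whereas platinum-195 is only about a third of platinum. A 50 nm gold particle should therefore give at least as large a pulse as those we already see. Suppression might lift the size threshold a little, but could hardly hide comparable gold particles. Selective loss is also unlikely, because gold withstands dilute NaOH and we discard no pellet.

We should read this as a real non-detection: gold particles were absent or below the method's limits, and filter background is an unlikely explanation. Report a number concentration limit from the blank counts, effective volume analysed and air volume, together with the size threshold, probably roughly 10–20 nm. A gold-spiked filter would document recovery and that threshold.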